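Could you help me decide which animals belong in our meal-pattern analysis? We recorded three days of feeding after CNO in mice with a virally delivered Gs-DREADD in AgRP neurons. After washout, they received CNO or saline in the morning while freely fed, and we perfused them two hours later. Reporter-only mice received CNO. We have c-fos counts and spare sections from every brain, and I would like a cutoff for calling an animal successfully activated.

Stain the spare sections for phosphorylated CREB (pCREB), and drop no mouse for lacking c-fos. Gs signalling in AgRP neurons can raise pCREB and sustain feeding for days while c-fos stays at baseline. The reverse staining pattern belongs to Gq activation. A c-fos cutoff would therefore discard animals whose receptors worked.

Immunostain the receptor's tag too, since functional expression may be too faint to see directly. Base inclusion on arcuate expression, judged identically across treatments and blind to the feeding records.

Next, confirm signalling at the group level. Score each brain as 100 × (reporter cells containing pCREB) / (all reporter cells), and compare the CNO-treated receptor group with both controls. Tissue from mice fasted for 20 hours will show whether the stain works. Then analyse meals in all correctly targeted animals across the full 72 hours.

The evidence for flat c-fos is thin and covers one dose and interval. Report your counts as a secondary outcome, with a confidence interval, and add a Gq-DREADD positive control before interpreting their absence.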